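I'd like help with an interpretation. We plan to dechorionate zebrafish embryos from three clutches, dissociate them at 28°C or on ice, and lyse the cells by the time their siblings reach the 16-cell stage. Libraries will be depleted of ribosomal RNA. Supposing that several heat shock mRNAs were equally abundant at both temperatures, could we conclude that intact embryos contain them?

Both samples will be handled alive, and cells can change in response before anyone measures them. Muscle precursors transfected in suspension, for example, go on to make few fibres, possibly because detachment and concentrated reagent stress them.

With larvae, I would say no. Their cells switch on heat shock genes during cold digestion as well as warm, and you would need 4-thiouridine labelling, alongside intact labelled animals, to identify the induced RNA.

But induction requires an active genome. At the 16-cell stage, zebrafish have not begun zygotic transcription and rely on RNA deposited by the mother. Your dissociation ends before the embryo can transcribe these genes. You can therefore draw the ordinary conclusion, with no further control: the intact embryos contain those mRNAs.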